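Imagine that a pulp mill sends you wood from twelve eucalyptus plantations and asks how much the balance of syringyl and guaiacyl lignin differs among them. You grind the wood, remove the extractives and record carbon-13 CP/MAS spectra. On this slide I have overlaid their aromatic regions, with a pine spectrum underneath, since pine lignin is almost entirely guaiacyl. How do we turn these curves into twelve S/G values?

We fit peaks. Establish positions, widths and shapes on one representative spectrum, freeze them, and let only amplitudes change between samples. Then divide the S area at 153 ppm by the combined G areas at 148.5 and 146.5.

Why not simply subtract the pine? Pine has a 153 shoulder of its own, which probably takes real syringyl intensity away with it. Your plantations would stay roughly in order, but bunched together at about half their proper values. Laboratories disagree on how well this carries over, so test a few of your woods by HSQC.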